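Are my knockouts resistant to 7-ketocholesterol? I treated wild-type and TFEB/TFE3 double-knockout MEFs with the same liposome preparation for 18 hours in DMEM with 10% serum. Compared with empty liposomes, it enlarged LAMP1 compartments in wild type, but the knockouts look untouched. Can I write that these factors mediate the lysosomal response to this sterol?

**Best answer:** Not yet, because the sterol may never have arrived. Even when fed, these knockouts can accumulate less dextran and show no detectable cholesterol gain from liposomes. Reports are mixed, so check your own pair.

First measure 7-ketocholesterol in washed cells by mass spectrometry at several doses and times, including early ones. Load is treated minus vehicle content, each per milligram of protein. Raise the knockout's concentration until loads match, watching vehicle toxicity, and then compare lysosomes. A persisting difference supports a role after uptake. If matching proves impossible, the question remains unresolved.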